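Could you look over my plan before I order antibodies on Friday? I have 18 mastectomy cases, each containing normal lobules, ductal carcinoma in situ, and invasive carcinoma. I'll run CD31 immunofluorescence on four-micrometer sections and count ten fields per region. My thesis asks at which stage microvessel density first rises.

Add CD36 in its own channel, and count each vessel positive for either marker once per measured area. Normal lobular capillaries can be mostly CD36-positive with undetectable CD31 and vWF, invasive tumors largely have CD31-positive, CD36-negative vessels, and in situ lesions have both kinds. Your plan could mistake that switch for growth.

Leave out adipocytes, and validate CD36-only profiles by their single-file red cells and laminin coats. Other groups' experience is mixed, so try a few cases first and see whether including these vessels changes your trend.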